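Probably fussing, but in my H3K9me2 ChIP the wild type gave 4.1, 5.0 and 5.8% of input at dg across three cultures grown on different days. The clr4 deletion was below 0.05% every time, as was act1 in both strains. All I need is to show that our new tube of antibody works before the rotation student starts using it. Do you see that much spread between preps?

That much spread is entirely normal, and your antibody works. Your values average about 5% of input with a coefficient of variation of 17%, which is tight for ChIP on cultures grown on different days. Small differences in fixation, shearing and washing easily account for it, and the gap between your lowest and highest values is only half a qPCR cycle.

The controls are what settle it. Your dg signal is at least 80-fold above both act1 and the clr4 deletion in every prep, so it appears in the right place and depends on the H3K9 methyltransferase. There is no need for another run.

Go ahead and hand the tube over, with the lot number, the amount used per IP and these figures as a benchmark. If you have spare wild-type chromatin at −80 °C, give the student an aliquot to run beside their first prep, so they can check their technique against material you know is good.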